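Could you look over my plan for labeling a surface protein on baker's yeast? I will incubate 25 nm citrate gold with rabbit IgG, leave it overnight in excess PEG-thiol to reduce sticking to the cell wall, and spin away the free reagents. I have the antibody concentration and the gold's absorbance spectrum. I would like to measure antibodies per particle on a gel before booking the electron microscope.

Couple your IgG to a sulfur-terminated PEG linker before it meets the gold. Without that anchor, overnight thiol treatment and washing can leave no detectable antibody, probably through displacement, even if the IgG went on first with space to spare.

Use 2.5 moles of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate per mole of IgG, overnight at 4 °C in HEPES-buffered saline, pH 8.6. Then follow your plan, loading the gel on the assumption that half remains. This loss is not seen in every lab, so give identically treated, linker-free particles a lane too.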